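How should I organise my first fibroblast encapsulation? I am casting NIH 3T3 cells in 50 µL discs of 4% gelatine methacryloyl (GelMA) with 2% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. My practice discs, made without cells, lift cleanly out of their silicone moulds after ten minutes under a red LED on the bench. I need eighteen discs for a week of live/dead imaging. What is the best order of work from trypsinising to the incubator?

Most people would cure quickly and drop the discs into prewarmed medium. However, a disc can be firm with most of its DMA unreacted, and free DMA is far more toxic at 37 °C than at 4 °C, probably because warm cells take it up faster. A warm wash heats the cells while they are still surrounded by monomer. **Cure cold, wash cold and warm up last.**

1. Stay at or below 2% DMA. Set the lamp in a 4 °C enclosure, and chill the moulds and wash medium.
2. Dissolve the GelMA warm. Use cell-free ink to find how far you can cool it and still pipette it.
3. Harvest cells freshly for each batch, since hours of waiting harm them even on ice. Mix them into the cooled ink and cast promptly.
4. Cure at 4 °C, starting with ten minutes at 625 nm and about 44 mW/cm². Cold slows the reaction and also sets gelatine physically, so first confirm that a blank cured this way survives an hour at 37 °C.
5. Wash each disc in about 3 mL of medium at 4 °C for ten minutes, once or twice. Thicker discs may need longer.
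6. Replace the medium, and only then incubate.

Chilling before curing stiffens some GelMA formulations, so use a fixed chilling time and measure the stiffness of both your cold discs and a room-temperature control.

Stain both sets on days 0, 1 and 7, and look for spreading. An immediate stain misses delayed death. Even with cold handling, viability may dip to around two thirds the next day before recovering.

Support for cold protection is limited to one fibroblast line and one chemistry, and the contribution of the cold wash has not been isolated. Your control will show how much you gain.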